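Dear student,

A Bordetella cell stuck to a macrophage can survive a brief dose of gentamicin meant to kill all the bacteria outside. Once plated, it makes a colony and is scored as engulfed. Any assay that defines "inside" as whatever survives a cleanup will credit the interior with what the cleanup missed. Now to your plan.

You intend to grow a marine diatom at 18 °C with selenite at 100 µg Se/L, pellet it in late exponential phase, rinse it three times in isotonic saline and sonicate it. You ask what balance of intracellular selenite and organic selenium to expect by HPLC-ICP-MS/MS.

Your saline is the gentamicin, and surface-bound selenite the surviving bacterium. Sonication mixes it with the cell contents, so I suspect selenite will read high and the organic share low. That happens in some other marine algae, where phosphate removes selenite that saline leaves, probably by competing for surface sites. Your diatom needs its own test.

Try three cold centrifugal washes in 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Split one culture and compare extracts after one, two and three washes, with and without phosphate. Adopt the wash if selenite per cell falls toward a plateau while the organic peaks hold.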